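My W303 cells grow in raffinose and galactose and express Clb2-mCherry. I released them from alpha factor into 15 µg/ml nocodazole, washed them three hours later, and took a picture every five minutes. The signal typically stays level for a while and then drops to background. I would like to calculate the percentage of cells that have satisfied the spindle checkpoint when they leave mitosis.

Repeat the movie with Mad2-GFP, and count a cell as satisfied only if Mad2 has dispersed when Clb2 starts to drop.

To see why, let A be the time at which the last kinetochore attaches, and let E be the time at which a random fluctuation would switch APC/C on anyway. Ignoring short signalling delays, degradation begins at T = min(A, E). You want the probability that A comes before E, but your traces give only T. Either order produces a plateau followed by a drop.

Nor can E be neglected after washing. A may approach an hour, and models suggest that each attachment weakens the remaining inhibition, bringing escape closer. Under your conditions, expect somewhat more than half of fully degrading cells to slip out this way.

Mad2 at time T reveals the likely order. Its index is the cell's peak value in a deconvolved, maximum-projected, Laplacian-of-Gaussian-filtered stack. Film from G1 and multiply the highest G1 index by 1.1. Your answer is the percentage of fully degrading cells lying below that level at T.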